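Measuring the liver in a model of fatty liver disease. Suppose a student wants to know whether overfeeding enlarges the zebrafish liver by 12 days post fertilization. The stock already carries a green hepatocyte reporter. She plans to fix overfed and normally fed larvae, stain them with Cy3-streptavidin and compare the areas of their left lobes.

Image the reporter alongside the stain, and check both against anatomy before choosing which to trace. Streptavidin marks the liver by binding its endogenous biotin, so the stained area depends on cell contents as well as organ size. Identical staining procedures do not ensure comparable outlines.

Larvae overexpressing UHRF1-EGFP in hepatocytes illustrate the danger. Their livers can become unstained by day 7 while those of siblings still stain, in all likelihood through a loss of specialised hepatocyte functions. Such larvae are traced by EGFP and their siblings by Cy3. Overfeeding may or may not disturb staining, and an extra channel is a cheap way to find out.

The student should process both diet groups together, count any unstained livers, and compare red and green areas with a nuclear-counterstain outline, since a hepatocyte reporter could also fail to mark diseased tissue. If Cy3 fills the liver on both diets, she should keep it. If only the reporter does, she should trace that in both groups, and if neither does, she should measure anatomically.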